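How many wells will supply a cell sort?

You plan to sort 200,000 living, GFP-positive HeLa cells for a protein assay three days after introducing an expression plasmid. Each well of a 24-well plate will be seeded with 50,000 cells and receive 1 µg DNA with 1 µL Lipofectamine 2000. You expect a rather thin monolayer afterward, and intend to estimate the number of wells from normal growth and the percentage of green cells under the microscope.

That estimate can leave you badly short. Lipofection at this dose can kill more than half of a HeLa culture within two days, much of it through caspase-dependent apoptosis. A percentage scored on attached cells hides the loss. Protect the cells first, then size the preparation.

Twenty minutes before the complexes, add the pan-caspase inhibitor Q-VD-OPh to 100 µM, using 1 µL of 50 mM DMSO stock per 500 µL of medium. It prevents most of the apoptosis and can roughly triple the expressing fraction seen by microscopy. Maintain it for 48 hours, including through medium changes, then wash twice and restore ordinary medium. The benefit lasts beyond your day-three sort.

Include untransfected and 0.2% DMSO controls. At harvest, pool floating and attached cells from a spare treated well, count them, and measure dye exclusion and fluorescence. Yield per well is total cells × viable fraction × GFP-positive fraction among viable cells.

Plate generously, treat every production well, and harvest 200,000 divided by that yield, plus extra wells for sorting losses.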